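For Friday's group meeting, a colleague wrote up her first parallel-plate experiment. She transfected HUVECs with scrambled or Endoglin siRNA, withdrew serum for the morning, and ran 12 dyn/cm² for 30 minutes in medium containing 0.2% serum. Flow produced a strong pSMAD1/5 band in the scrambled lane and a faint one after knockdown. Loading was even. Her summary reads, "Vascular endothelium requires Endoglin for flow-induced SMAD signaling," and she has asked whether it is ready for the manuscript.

The blot supports a narrower sentence: Endoglin assists the early response in low serum. Her medium probably held only 1–30 pg/mL BMP9, calculated as 0.002 times a circulating level of 0.5–15 ng/mL. The receptor ALK1 is half-activated near 50 pg/mL, so help with ligand capture would matter unusually much.

The decisive repeat omits starvation and uses 20% serum, a hundredfold more ligand. There she should expect no detectable knockdown effect at 30 minutes and an increase in pSMAD1/5 at 24 hours, under low and high shear alike. Her present design can reveal neither outcome.

She should first bring both groups to confluence in M199 containing 20% fetal calf serum, heparin and endothelial growth supplement, and use it for all main flow and static samples. Spiking in BMP9 will show whether her lot leaves room for further stimulation.

Next she should run 1 and 30 dyn/cm², collecting different slides at the two times. Day-long high-shear slides need a lead-in of one hour at 2.5 dyn/cm², followed by half an hour apiece at 5, 10 and 20. Duplicate long runs should receive medium mixed 30 minutes earlier with the BMP9/10 trap ALK1-Fc at 50 ng/mL, which ought to erase the increase.

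Her original condition then becomes a side comparison, with four hours lacking serum and supplement before 30 minutes of flow in 0.2%. Restoring BMP9 alone will test whether that ligand explains the serum effect.

Finally, she should judge each knockdown against its own matched control and measure ID3 and EDN1 mRNA. Properly adapted high-shear controls will be aligned, with higher KLF2 and lower pSMAD1/5 than low-shear controls, although high shear gives the stronger band acutely in low serum.

The manuscript can claim a requirement only if the loss survives ample ligand. Evidence for the expected reversal is slim and confined to cultured HUVECs, so she needs independent repeats of her own.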